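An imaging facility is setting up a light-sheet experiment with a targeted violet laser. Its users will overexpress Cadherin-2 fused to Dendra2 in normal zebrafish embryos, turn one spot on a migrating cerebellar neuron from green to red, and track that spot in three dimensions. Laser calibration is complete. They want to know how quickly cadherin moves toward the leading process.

Put Dendra2 in place of the cytoplasmic tail, retaining the charged residues next to the membrane, and delete EC2–EC4 too. The spot's motion reflects transport during migration only if the cell still migrates. Extra intact cadherin can prevent that. Removing adhesion alone leaves a likely dominant negative, probably through catenin competition. Hence both connections must be removed, letting the reporter travel by sideways association with native cadherin. Because this design has had little testing, confirm that association and normal movement of bright cells before calculating velocities.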